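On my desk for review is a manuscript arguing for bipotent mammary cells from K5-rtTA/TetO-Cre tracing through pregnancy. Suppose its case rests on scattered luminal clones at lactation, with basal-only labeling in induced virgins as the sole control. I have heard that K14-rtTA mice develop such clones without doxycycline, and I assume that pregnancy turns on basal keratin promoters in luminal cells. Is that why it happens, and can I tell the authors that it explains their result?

Their driver is K5, and leak differs between drivers. K14-rtTA/TetO-Cre does give luminal clones at lactation without induction. Promoter activity during pregnancy is the leading explanation, but I would overstate it by calling it established or extending it to K5. Still, clean virgins cannot exclude background. I will request luminal clone counts per amount of epithelium from several never-induced mice matched for genotype, stage and parity. Similar rates would point to leak, while basal origin requires a clear excess, a basal-only pulse and independent tracing. I will recommend major revision, with the origin described as unresolved.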